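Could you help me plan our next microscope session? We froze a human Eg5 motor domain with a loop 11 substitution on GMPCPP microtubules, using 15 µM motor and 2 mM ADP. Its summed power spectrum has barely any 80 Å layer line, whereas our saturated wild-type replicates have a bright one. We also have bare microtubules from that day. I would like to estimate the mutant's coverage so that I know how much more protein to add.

Measure the motor density in your existing images before adding protein. Your mutant may already fill the lattice but rock on its sites. That line reports regularity as well as amount, and about 15 Å of axial motion cuts it fourfold. Nor does ADP guarantee sparse binding in a mutant.

Make aligned real-space sums from all undamaged segments, including those that look empty. Using matched defocus and protofilament number, average lengthwise and put the tubulin walls on one scale. Take M as the integral over the whole motor zone, including its diffuse fringe. Your coverage estimate is (M − M_bare)/(M_saturated − M_bare). Bootstrap it by micrograph and compare it with your wild-type spread.

If it falls within that spread, you have a disordered coat, and extra protein is unlikely to sharpen it. If it is low, a titration makes sense.

Either way, run a pelleting assay in your ADP buffer, with and without microtubules. The estimate has had little testing and can miss very floppy heads.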